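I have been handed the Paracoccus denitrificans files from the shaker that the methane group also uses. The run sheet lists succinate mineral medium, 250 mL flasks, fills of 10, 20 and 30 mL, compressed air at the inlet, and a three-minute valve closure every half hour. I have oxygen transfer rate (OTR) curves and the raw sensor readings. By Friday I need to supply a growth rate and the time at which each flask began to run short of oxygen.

Can I take the start of each plateau as the onset of limitation? That would be hours late with a feed containing only a few percent oxygen. Such curves round off slowly, probably in part because closures and increasing respiration eat into the small headspace supply and reduce the driving force.

This run used compressed air, though. At about 21% oxygen, the same uptake takes only about a sixth of the share it would take from a lean methane blend. Over a three-minute closure that should be negligible, so I can treat the saturation concentration as constant and expect the ordinary sharp corner.

I will do the usual analysis. For each flask I will plot ln(OTR) against time, leave out the lag, and fit the straight stretch up to the corner. Its slope is the growth rate, and the corner gives the onset time. The larger fills should reach lower plateaus sooner, which will confirm that transfer sets the limit. I see no reason to model a shoulder or correct for headspace losses.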